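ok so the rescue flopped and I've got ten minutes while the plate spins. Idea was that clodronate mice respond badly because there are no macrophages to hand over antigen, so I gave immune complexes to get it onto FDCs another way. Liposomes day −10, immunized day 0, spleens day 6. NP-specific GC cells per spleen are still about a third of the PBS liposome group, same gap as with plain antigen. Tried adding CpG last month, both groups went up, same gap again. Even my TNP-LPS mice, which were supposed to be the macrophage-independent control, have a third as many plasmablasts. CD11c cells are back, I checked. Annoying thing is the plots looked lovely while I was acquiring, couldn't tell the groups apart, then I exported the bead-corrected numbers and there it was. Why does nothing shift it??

My bet is that clodronate has shrunk the whole B cell pool, and the cells left respond normally. If the plots match but the counts are a third, the gap lies in the total you're multiplying by. That would explain why neither rescue closed it and why TNP-LPS dropped equally.

This loss doesn't happen in every lab, so check while the plate spins. Compare total live cells, B cells, T cells and bead events in your export, then NP-specific GC cells and TNP plasmablasts as fractions of each spleen's B cells, keeping CD19-low CD138+ cells in that total. There are three likely explanations:

1. The spleens have lost B cells. The pool can stay much smaller even after CD11c cells return, and the loss can include marginal zone B cells, which matter for TNP-LPS. Low B cells with preserved T cells would show selective loss, while smaller spleens would suggest general loss.

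2. You're recovering fewer cells from treated spleens. Suspect this if every lineage is down despite normal spleen weights. Check viability and clumping, and process whole spleens identically, alternating groups.

3. The bead calculation is off. This also lowers every lineage equally, but an independent cell count won't agree. Check the bead gate, dilution factors and fraction of spleen stained, especially if you adjusted samples to equal cell numbers.

Next, give three or four unimmunized mice per group clodronate liposomes, PBS liposomes or nothing, and harvest ten days later. Weigh the spleens, count before washing, and stain for follicular and marginal zone B cells and T cells. A threefold deficit already present would account for your gap, and the untreated group tells you whether PBS liposomes raise the baseline.

If the loss is real, make percentage of B cells your main comparison and report the overall loss separately. If your responders are transferred cells, first check that donor frequencies match between treatments in unimmunized recipients, or normalizing could inflate the clodronate response.

To reduce the loss, try a lower dose or immunizing three to four weeks after depletion, confirming that B cells have recovered while marginal zone macrophages remain absent. CD169-DTR mice are the fallback. I'd hold off on more rescues, since a response that only falls in step with the pool doesn't show an antigen handover defect.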